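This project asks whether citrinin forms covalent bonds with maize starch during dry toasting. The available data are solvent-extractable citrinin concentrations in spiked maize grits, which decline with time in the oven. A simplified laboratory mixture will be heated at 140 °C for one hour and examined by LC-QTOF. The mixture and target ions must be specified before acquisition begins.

Citrinin will be heated with actual starch, followed by heat-stable α-amylase digestion (95 °C, 30 minutes). Methyl glucoside is excluded because it can deplete citrinin without giving detectable conjugates. Depletion will not count as binding.

Since intact esters are barely detectable, targets will be citrinin + sugar − H₂O − CO₂: [M+H]⁺ 369.1544, 531.2072 and, tentatively, 693.2600, within 5 ppm. Peaks must precede citrinin, exceed twice the digested starch blank and be absent from citrinin heated alone. Structural evidence is limited, so assignments will remain provisional and be checked for the 207.102 fragment.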